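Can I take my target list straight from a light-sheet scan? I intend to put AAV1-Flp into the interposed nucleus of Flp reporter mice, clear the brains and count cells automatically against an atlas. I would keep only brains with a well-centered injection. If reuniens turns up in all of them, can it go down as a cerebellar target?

Not on that evidence. In Ai14 mice, AAV1-eGFP-Cre placed in the cerebellar nuclei tends to infect some parabrachial neurons despite a tidy injection, and reuniens receives parabrachial input. That is a reason to check your Flp system, where a leak could likewise repeat in every brain. Page through the full ipsilateral parabrachial nucleus and its targets in the raw images, remembering that cerebellar input can also label parabrachial cells. Keep the established cerebellar targets on your list, and leave reuniens unresolved until retrograde tracing from it confirms a cerebellar projection.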